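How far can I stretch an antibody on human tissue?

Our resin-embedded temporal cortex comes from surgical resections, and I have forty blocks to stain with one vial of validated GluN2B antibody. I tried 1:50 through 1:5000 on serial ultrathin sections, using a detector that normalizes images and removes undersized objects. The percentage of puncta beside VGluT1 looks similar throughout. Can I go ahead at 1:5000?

Count the GluN2B–VGluT1 pairs per cubic micrometer at each dilution, and stop diluting before that density drops appreciably. Your percentage can hide heavy losses because its numerator and denominator shrink together. Across a range like yours, you could end up finding only half to an eighth as many synapses with equally clean-looking staining. Use the percentage mainly when choosing among different GluN2B antibodies.

Those expectations come from sparse mouse data, and some antibodies tolerate dilution well, so let your own density curve decide whether 1:5000 is usable.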